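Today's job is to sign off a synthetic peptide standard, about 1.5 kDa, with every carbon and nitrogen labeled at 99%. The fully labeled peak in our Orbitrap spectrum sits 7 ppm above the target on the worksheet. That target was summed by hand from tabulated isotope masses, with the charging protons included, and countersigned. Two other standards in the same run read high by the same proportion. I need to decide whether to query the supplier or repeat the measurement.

A gap like this on a heavily labeled peptide makes me ask where the expected value came from. When someone pushes the abundances in MATLAB's isotopicdist close to 100% ¹³C and ¹⁵N and changes nothing else, the calculated peptide peaks can apparently be more than 5 ppm out. In that situation I would recalculate with emass before touching the instrument.

Here, though, no simulator was involved. The target is a checked sum of exact isotope masses, which is the very number I would use to test a simulator. Another program would only give it back to me.

The ordinary reading therefore stands. Three standards displaced by the same relative amount point to calibration drift. I will run the calibration mixture, recalibrate, confirm that a known reference ion reads correctly, and inject the peptide again. If it then falls within our acceptance limit, I can pass its mass check. If the other standards recover and this one stays high, I will look for an overlapping ion and then contact the supplier.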